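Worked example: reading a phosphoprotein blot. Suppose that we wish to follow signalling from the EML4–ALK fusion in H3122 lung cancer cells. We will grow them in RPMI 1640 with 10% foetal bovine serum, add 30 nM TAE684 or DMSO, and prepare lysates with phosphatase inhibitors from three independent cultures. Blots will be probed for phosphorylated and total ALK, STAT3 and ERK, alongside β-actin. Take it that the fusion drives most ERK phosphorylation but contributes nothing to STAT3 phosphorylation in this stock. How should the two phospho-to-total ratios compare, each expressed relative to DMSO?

I start with what each ratio measures, which is phosphate at the antibody's site per amount of that protein, regardless of which kinase put it there. If the fusion contributes nothing to STAT3 phosphorylation, whatever maintains that signal should carry on when ALK is inhibited.

Could TAE684 lower it through another kinase? That would require substantial inhibition of something like a JAK or SRC-family kinase, which I think unlikely in cells at 30 nM, a dose that should strongly suppress ALK. Could serum keep ERK phosphorylated and hide the effect? It may supply a residual signal, but I am told that the fusion drives most of it. I also consider feedback, since prolonged treatment can allow ERK to rebound or STAT3 phosphorylation to rise. No duration is given, but I would expect little of either over an hour or two.

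I therefore expect the ERK ratio to fall well below 1, roughly to 0.1–0.4 of DMSO, while the STAT3 ratio stays near 1, assuming that its baseline band is measurable. Phosphorylated ALK should fall sharply, confirming that the drug worked, with total proteins and β-actin little changed after a short treatment.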